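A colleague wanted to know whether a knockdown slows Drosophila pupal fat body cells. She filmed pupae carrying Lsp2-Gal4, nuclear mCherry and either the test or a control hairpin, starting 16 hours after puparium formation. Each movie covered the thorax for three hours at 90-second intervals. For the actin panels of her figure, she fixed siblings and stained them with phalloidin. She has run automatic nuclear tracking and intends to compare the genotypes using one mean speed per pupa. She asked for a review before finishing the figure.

A hasty review would see actin pictures beside migration speeds and wrongly conclude that the speeds need an extra control for actin labelling. That concern applies when the moving cells express an actin-binding reporter. With Lsp2-Gal4, Utrophin-GFP slows these cells and visibly stabilizes their actin, while GMA-GFP changes speed without those warning signs. LifeAct-GFP is therefore the starting choice for live actin imaging.

Her actin pictures, however, come from phalloidin applied to fixed siblings. The cells she tracked contained no actin probe, so none could have influenced their movement. Her intended analysis is right, and she should complete it as follows.

1. Inspect the automatic tracks on the Z projections, repairing broken tracks and links that jump between neighbouring nuclei.
2. Keep tracks that last 90 minutes or longer, applying the same rule to both genotypes.
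3. Add up the frame-to-frame distances along each track and divide by its duration.
4. Average the track speeds within each pupa. Cells in one animal are not independent replicates.
5. Compare the control with the roughly 3 µm/min expected in the thorax at this frame interval. A large departure would be a reason to check calibration, staging and tracking.
6. Calculate the knockdown effect as mean knockdown speed divided by mean control speed, minus one. Obtain a confidence interval by resampling pupae within each genotype.
7. Plot one point per pupa, and give the stage, region and frame interval in the legend. Identify the actin panels as fixed tissue.

Body region and sampling rate both affect measured speed, but she has already matched them. If the interval lies wholly below zero, she can report that cells expressing the test hairpin move more slowly. She needs no further reporter crosses to finish this figure.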